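A chemist would naturally assume that a fair contest between light-driven catalysts requires a single solvent. But the DMSO-rich mixture that dissolves iridium complexes handicaps deazaflavin, which reacts with DMSO under illumination and decomposes sooner. In a mostly aqueous buffer, it works much faster.

Microbiologists face something similar when measuring how Candida yeasts damage human cells. Serum-free DMEM suits the human cells but gives poor growth of invasive filaments in most vaginal isolates. Because the reference strain forms filaments anyway, the assay looks sound. The mechanisms differ, but in both fields identical surroundings impose unequal handicaps.

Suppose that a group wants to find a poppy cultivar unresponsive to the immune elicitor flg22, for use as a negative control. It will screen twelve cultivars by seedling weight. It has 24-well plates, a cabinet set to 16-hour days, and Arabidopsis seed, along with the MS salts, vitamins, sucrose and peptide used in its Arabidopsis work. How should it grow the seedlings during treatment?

This search treats an absent response as success, and will put varied candidates into one environment. Any candidate that the environment prevents from responding will look like a discovery. If the group copies its Arabidopsis medium, that becomes the equivalent of the shared solvent, and poppies risk being underrated as deazaflavin is. Arabidopsis, like the reference yeast, would give no warning. The chosen negative control might perceive flg22 perfectly well.

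Which ingredient matters has to be learned from poppy itself. Evidence from a few cultivars indicates that the customary 1% sucrose can hide growth inhibition, conceivably by subsidising defence.

The group should therefore use 500 µL per well of sucrose-free MS with vitamins, at pH 5.7, adding 5 µM flg22 or water. After five to seven days, it should weigh at least eight seedlings per treatment, then repeat independently. A pilot with and without 1% sucrose, otherwise identical, should expose any dependence on the medium. A cultivar qualifies only if it remains uninhibited without sugar and also lacks a reactive oxygen burst in leaf discs.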